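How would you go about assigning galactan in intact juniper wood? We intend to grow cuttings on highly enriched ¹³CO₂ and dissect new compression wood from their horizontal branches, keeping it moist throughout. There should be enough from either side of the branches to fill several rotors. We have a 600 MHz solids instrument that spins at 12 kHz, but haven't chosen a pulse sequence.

With small branches people usually fret about sample quantity, but several rotors' worth is ample.

The real unknown is how freely your target moves in this particular material. Experiments that single out flexible chains lose both selectivity and resolution when those chains are wedged irregularly among stiff ones. Pine compression wood does this to galactan without ever being dried. I can only suspect it in juniper, but the customary INADEQUATE could leave most carbons unassigned beneath cellulose.

Let three 1D spectra decide: cross polarisation (CP), and direct polarisation with 2 s and 20 s delays. Narrow galactan peaks that stand out at 2 s point to direct-polarisation INADEQUATE. Persistently broad carbohydrate peaks call for CP proton-driven spin diffusion with 30 ms mixing. In that case, measure opposite wood from the tops of the branches identically, and scale it initially to cellulose at 89 ppm. Subtract its galactose C4 slices from the compression-wood ones, reading 4-linked residues at 78.5 ppm and terminal residues at 69.5 ppm. Trust only positions that withstand a change of scale.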